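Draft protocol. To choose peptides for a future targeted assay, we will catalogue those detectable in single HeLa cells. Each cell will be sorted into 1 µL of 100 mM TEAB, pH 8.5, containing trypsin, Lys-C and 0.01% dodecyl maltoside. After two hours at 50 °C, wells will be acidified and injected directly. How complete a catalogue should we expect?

Comments. This preparation leaves a reactive group to its own devices, although identification depends on knowing its final form. Molecules that drift into unexpected forms tend to go uncounted, however plentiful they are.

Here the group is cysteine's thiol, which probably stays in disulfides or oxidizes. The catalogue could contain almost no cysteine peptides, and you might dismiss them as too faint to measure.

Reducing with dithiothreitol (DTT) can restore them without alkylation, because the final acid suppresses reoxidation. Total precursors may rise by nearly a fifth, but laboratories report mixed results, so test the amendment as follows.

1. Add fresh DTT to the master mix, starting at 1 mM. Keep both proteases and the low detergent concentration.
2. After digestion, promptly add 3 µL of 0.5% TFA to reach about pH 2, and keep the plate cold.
3. Search with unmodified cysteine, switching off fixed carbamidomethylation and match-between-runs.
4. Compare 0, 0.5, 1 and 2 mM DTT on one plate, and adopt the lowest dose at which cysteine precursors plateau without harming digestion or total identifications.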